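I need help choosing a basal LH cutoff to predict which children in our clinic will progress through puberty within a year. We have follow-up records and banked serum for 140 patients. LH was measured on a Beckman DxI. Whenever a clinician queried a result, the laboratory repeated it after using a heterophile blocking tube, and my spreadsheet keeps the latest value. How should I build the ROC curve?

Repair the LH column first. Those tubes can falsely multiply Beckman LH by about 2 to 40 in a sizable minority of sera while scarcely moving the rest, making prepubertal children look pubertal and distorting your cutoff.

Restore the untreated values and calculate each repeat/original ratio. Remeasure queried sera, treated and untreated, on Roche Cobas, which should hold steady. Discard Beckman-only rises, and count them, since their frequency is poorly established. Then build the curve from untreated Beckman results, with and without children whose untreated values disagree beyond the usual platform bias.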